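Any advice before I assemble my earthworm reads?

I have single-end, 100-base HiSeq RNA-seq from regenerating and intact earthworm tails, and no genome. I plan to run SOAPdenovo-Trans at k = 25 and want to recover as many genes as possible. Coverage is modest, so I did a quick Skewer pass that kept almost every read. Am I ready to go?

Reclean the raw reads first: run Rcorrector, then Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30. Accept losing as much as a quarter. Your gentle pass suits Trinity or Trans-ABySS, but with SOAPdenovo-Trans at k = 25 it can leave you with about half the BUSCO genes you could have recovered. That expectation rests on paired plant reads, so assemble both versions and compare their scores. Also try the strict set at k = 21 or with multiple k-mers alongside a Trinity run, because those settings can catch up with Trinity or overtake it.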